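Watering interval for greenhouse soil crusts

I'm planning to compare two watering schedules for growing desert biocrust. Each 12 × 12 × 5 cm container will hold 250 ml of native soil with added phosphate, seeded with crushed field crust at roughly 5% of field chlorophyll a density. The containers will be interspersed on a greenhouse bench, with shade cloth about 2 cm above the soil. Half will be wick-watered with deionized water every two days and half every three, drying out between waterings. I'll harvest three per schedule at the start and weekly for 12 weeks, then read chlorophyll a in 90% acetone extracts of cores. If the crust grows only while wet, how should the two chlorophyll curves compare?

There are no uninoculated containers, so chlorophyll from airborne cyanobacteria would be counted as crust growth. The starting amounts make this a small concern, though. Even 5% of field density is roughly a few milligrams of chlorophyll a per square metre, which means something like a hundred million cells per container, already adapted to this soil and to repeated drying. Stray arrivals would be outnumbered by orders of magnitude, would face the same dry spells, and would land on both interspersed treatments alike. They are very unlikely to change the comparison.

The two-day curve should rise faster. Over 12 weeks, those containers get about 42 wettings against 28. Since the soil dries out between waterings, each wetting should provide a similar period of activity, giving the two-day crust about 1.5 times as much growing time.

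Both curves should start at the same low value, perhaps lag briefly, and then separate. While growth is exponential, the slope of log chlorophyll against time should be roughly 1.5 times as steep on the two-day schedule, so that it reaches by week 8 about what the three-day schedule reaches by week 12. The gap may narrow later if the faster crust runs short of space or nutrients. With three containers per harvest and patchy growth, individual weeks may overlap, so compare the whole trends. Plotted against the number of wettings, the two curves should roughly coincide.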